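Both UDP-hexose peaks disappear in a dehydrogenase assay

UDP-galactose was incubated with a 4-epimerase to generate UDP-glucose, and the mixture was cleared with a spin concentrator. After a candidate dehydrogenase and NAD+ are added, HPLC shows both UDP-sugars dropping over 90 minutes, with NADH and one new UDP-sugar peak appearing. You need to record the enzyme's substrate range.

Suspect epimerase in the filtrate. It can continually restore the isomer being oxidised at the other's expense, so counting lost peaks overstates the range.

To check, mix filtrate with fresh UDP-galactose and follow it for 90 minutes without dehydrogenase. Extra UDP-glucose signals activity that the equilibrated filtrate alone would conceal. If necessary, switch cleanup methods until this test is negative.

Identify the new peak, ruling out overlapping products, and assay each pure UDP-sugar separately. Record a substrate only if it yields its corresponding product in the absence of epimerase activity.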